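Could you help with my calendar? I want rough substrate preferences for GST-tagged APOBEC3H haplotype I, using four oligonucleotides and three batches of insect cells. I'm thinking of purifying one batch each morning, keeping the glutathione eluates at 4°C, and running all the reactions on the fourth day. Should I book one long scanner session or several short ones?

The bookings depend on where the work can safely pause, and your timetable puts both a release step and a wait ahead of any measurement. An unstable enzyme may survive neither, leaving good and poor substrates looking equally untouched. Your four oligonucleotides could all come out blank, costing you the week and suggesting that the protein does nothing.

For reasons still unknown, this fusion can lose all measurable activity when taken off glutathione resin, so a dead eluate doesn't mean that you expressed a dead enzyme. Refrigerating the beads is no solution, as bound activity also decays.

Book three short sessions, and give each batch its own day for capture and assay on freshly washed beads. Test all four substrates together, each at 100 nM in a 20 µL reaction containing 18 µL of 50% slurry. Start the two-hour incubation at 37°C, with mixing, immediately after the last wash.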